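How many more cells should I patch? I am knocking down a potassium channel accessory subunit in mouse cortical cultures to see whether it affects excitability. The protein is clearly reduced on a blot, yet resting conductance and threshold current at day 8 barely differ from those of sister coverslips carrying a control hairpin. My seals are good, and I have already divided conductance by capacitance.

Find the age at which your control neurons stop changing electrically, and run the comparison there. At day 8, the current that depends on your subunit may still be developing. Sister controls, normalisation and extra cells cannot restore an absent effect. Sample both groups around days 10, 14 and 18, and later if needed, until controls show strong repetitive firing with stable resting potential and input resistance. Fix that window, then interleave conditions. The two-week guide comes from limited evidence in cerebellar granule neurons, so let your own cortical cultures set the date.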